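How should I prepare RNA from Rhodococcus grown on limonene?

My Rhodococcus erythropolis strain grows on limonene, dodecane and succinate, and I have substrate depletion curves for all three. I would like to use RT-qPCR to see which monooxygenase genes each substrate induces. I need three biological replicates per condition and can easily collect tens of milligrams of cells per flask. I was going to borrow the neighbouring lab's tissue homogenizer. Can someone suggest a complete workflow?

A quick run with steel beads could leave you reporting differences in RNA damage as differences in induction. Such preparations are mostly empty or degraded. Despite its waxy envelope, Rhodococcus opens reliably with **plenty of lysozyme, followed by a silica column**.

1. Spin down approximately 10 mg of wet cells and pipette off all the medium.
2. Skip washing for soft alkane clumps. If you ever get dense aggregates on fats, rinse with 500 µL of 0.1% Tween 80 and then 500 µL of 0.5% NaCl.
3. **Incubate the cells in 100 µL of 40 mg/mL lysozyme at 37 °C for one hour.** Add no SDS. A few mg/mL for a few minutes may do nothing, possibly because extracellular polymers trap the enzyme, although that explanation is untested.
4. Add your column kit's lysis buffer and follow its manual. Expect intact RNA nearly every time, whereas substituting TRIzol will probably ruin the preparation.
5. Use DNase and run controls without reverse transcriptase, as DNA contamination can be substantial.
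6. Check quality. You should get a few hundred ng/µL in 50 µL, with A260/280 above 1.8 and A260/230 at least 2.0. On a gel, the 23S band should be about 1.4–1.5 times as intense as the 16S band. Suspect degradation if it smears or the ratio is 1 or less.

Before the main experiment, estimate your success rate, p, on each substrate class. Surface hydrophobicity is a poor guide. With independent failures, four flasks give at least three good preparations with probability p⁴ + 4p³(1 − p), or about 95% when p is 0.9. Use five flasks if p is closer to 0.8.

Support for this procedure comes from one laboratory and one kit, and does not cover fine glass or zirconia beads. Transcripts might also shift during digestion, so validate subtle or transient responses against cells stabilized at harvest.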